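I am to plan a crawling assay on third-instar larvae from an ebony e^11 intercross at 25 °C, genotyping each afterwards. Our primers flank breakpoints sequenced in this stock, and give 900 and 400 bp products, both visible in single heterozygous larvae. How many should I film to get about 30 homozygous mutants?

My count depends on a band revealing a classical allele. That can go wrong when primers rest on a published description which the stock doesn't match. With e^1, PCR across the annotated exon 2 insertion can give a wild-type-sized product, for unknown reasons, so mutants would be scored as normal. Results differ between labs, and anyone using e^1 should check dark adults first.

But that trap needs an unverified lesion, and ours was sequenced in the very flies I'll cross. The roughly 500 bp deletion of e^11 is there to be seen.

So I'll use ordinary Mendelian arithmetic. A quarter should be homozygous, making 120 larvae enough on average. I'll film 150 to allow for chance, and score 400 bp alone as mutant, 900 bp alone as wild type, and both as heterozygous.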